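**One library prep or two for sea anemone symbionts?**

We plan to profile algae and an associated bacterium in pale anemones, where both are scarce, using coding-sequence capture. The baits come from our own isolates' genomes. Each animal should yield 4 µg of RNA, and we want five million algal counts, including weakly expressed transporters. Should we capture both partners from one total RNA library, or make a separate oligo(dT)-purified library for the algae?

**Best answer**

Bait mismatch is the usual fear with symbionts, but designing from your own isolates takes care of that.

I'd look harder at asking one enrichment step to clean up two very different targets. Fishing for wanted molecules doesn't guarantee that a far more plentiful background stays behind, and the purity reached for one target may not carry over to another. Whatever comes along uses up sequencing.

Your background is rRNA. A shared library could give excellent bacterial data while leaving the algae so thinly covered that those transporters seem silent.

For a eukaryote, coding-sequence capture may not replace poly(A) selection. With nematodes in insect tissue, total RNA can give only 20-30% coding reads among those mapped to the target, with heavy multimapping rRNA and the worst yield when the target is scarce. Selecting first gives about 50%, while bacteria reach about 90% without it. The cause is unknown, the evidence is thin and other labs' results are mixed, so for algae this is a suspicion to test.

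You have enough RNA, so plan on two libraries: poly(A)-selected for the algae's nuclear transcripts, and total RNA for the bacterium. First capture the algae both ways from your palest animal. Map against all partners together, keeping multimappers so that repeated rRNA loci stay visible. Measure the rRNA share, then set depth at five million divided by the product of the algal-mapped and coding fractions.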